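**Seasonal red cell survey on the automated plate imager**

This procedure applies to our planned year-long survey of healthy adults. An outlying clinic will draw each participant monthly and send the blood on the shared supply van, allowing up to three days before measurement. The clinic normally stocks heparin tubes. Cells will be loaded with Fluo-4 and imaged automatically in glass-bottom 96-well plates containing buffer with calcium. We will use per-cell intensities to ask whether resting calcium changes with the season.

1. **Send the clinic 9 mL citrate-phosphate-dextrose-adenine (CPDA) tubes, to be filled to the line.** Room-temperature storage in heparin or EDTA raises healthy red cells' resting Fluo-4 signal within three days. This is known from microscopy after simulated transport, so expect it on the plate imager too. The balance between true calcium gain and altered dye behavior is an open question.

2. **Transport whole blood at 4 ± 1°C all year, and image promptly, within 72 hours.** Together with the tube choice, this is the main protection against mistaking delivery conditions for a seasonal pattern. CPDA also preserves the reading at 22°C, giving some margin if cooling lapses.

3. **Establish when to read the wells.** Restoring calcium after CPDA often produces a passing overload, which could make early wells differ from late ones. Image a plate repeatedly. If the signal peaks and settles, try staggering additions so every well is read at the same elapsed time on the plateau. This workaround still needs confirming.

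4. **Test the handling before the first monthly visit.** Not every laboratory obtains the same results, and our van may differ from simulated transport. Keep several donors' heparin and CPDA blood at both 4°C and 22°C for the full delay, agitating at intervals. Bleed those donors again into heparin on imaging day. Run all samples together with matched loading, equilibration and exposure.

5. **Judge both hemolysis and fluorescence.** Hemolysis must remain close to fresh values. The stored-minus-fresh signal difference, allowing for scatter, must be small compared with the seasonal change of interest. Passing shows that the reading survives. It does not demonstrate normal calcium handling, since cold slows the calcium pump.

6. **Fix one procedure for the whole year.** Changing midway would confound handling with season. Choose refrigerated CPDA if it qualifies, or another qualifying condition if it does not. If none qualifies, book faster transport or move collection to the imaging facility.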